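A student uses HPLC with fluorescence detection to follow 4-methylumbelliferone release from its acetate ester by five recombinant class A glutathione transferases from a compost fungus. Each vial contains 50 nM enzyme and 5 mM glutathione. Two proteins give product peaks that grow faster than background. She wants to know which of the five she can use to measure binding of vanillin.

**Question 1. Should she keep only those two proteins?**

No. Fungal class A isoforms can cleave this ester without glutathione. Adding glutathione speeds some up but makes others undetectable, probably because the ester occupies a site overlapping the glutathione site. Her apparent failures could therefore be excellent binding reporters. Omitting glutathione will not be enough, however. At a few tenths of a turnover per minute or less, 50 nM enzyme is easily missed.

**Question 2. How should she repeat and score the incubations?**

She should mix 2 µM enzyme with 200 µM ester in 30 mM Tris-HCl, pH 8.0, at both zero and 5 mM glutathione. Each condition needs its own enzyme-free vial, since the thiol also cleaves the ester. Sampling over an hour, with blanks injected at matching ages, she can expect a few to a few tens of micromolar product without glutathione. A protein is active if its initial slope clearly beats the matching blank in either condition.

Product should exceed the enzyme concentration, and a mock purification should show no host esterase activity. A glutathione titration separates true suppression from signal buried in background. She should also fit kcat and Km in both conditions over 10–800 µM ester, because simultaneous increases can cancel at one concentration.

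**Question 3. How does she then measure binding?**

She leaves out glutathione and varies ester (S) up to 500 µM and vanillin (I) up to 10 mM, checking that vanillin does not alter the response of product standards. She compares competitive inhibition, v = Vmax·S/[Km(1 + I/Ki) + S], with noncompetitive inhibition, v = Vmax·S/[(1 + I/Ki)(Km + S)].

Site overlap is inferred from kinetics in very few fungi, so she should test whether glutathione competes with the ester. If it does not, she can try displacing 8-anilino-1-naphthalenesulfonate in a fluorometer (3 µM protein, excitation 385 nm, emission 475 nm), provided glutathione displaces that dye. Some proteins suit neither probe.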